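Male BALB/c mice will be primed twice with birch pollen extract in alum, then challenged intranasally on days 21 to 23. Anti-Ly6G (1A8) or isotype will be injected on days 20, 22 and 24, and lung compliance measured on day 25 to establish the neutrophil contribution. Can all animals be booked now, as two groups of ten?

The booking rests on one antigen meaning one cell type. Identifiers taken beyond their original survey can catch extra populations, as when a Listeria typing PCR lumps unusual strains into the wrong serotype. Here the likely extras are eosinophils, whose effect on compliance would inflate the neutrophil contribution.

In type 2-inflamed lungs they can express Ly6G and be lost with 1A8, probably directly, so book in stages.

1. Run a pilot on this schedule, counting eosinophils and neutrophils without Ly6G gates.
2. If eosinophils hold steady, keep two groups.
3. If they fall, book four, adding anti-CCR3 and its isotype.
4. Confirm that anti-CCR3 spares neutrophils and depletes eosinophils at least as deeply as 1A8 before comparing compliance.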